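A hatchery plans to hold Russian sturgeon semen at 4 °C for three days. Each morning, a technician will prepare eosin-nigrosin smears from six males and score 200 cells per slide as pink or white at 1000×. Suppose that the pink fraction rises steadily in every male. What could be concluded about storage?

Here a cell is judged after chemical treatment, so we must ask whether the treatment changes the property being judged. When it does, even perfectly consistent slides describe the preparation along with the specimen.

Russian sturgeon sperm offer an example. Plain eosin swells their heads, as Diff-Quik does despite fixation, and timings brief enough to spare the head give poor visibility. Anyone measuring heads and tails should therefore use Spermac.

For that swelling to mislead, however, the result must depend on size or shape. This technician records only whether dye has entered the cell, and eosin-nigrosin remains suitable for scoring membrane integrity in this species. The rising pink fraction would mean that a growing share of cells had damaged membranes as storage went on. The hatchery should stain as planned and report each male's daily percentage.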